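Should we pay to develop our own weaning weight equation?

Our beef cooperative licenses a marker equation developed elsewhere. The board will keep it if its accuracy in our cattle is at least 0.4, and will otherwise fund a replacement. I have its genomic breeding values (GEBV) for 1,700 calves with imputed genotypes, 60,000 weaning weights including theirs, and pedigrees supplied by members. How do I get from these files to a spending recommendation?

A quick analysis could have you replacing an adequate equation. The tempting shortcut is to give the GEBV no residual variance because it is just a sum of marker effects. Yet errors in genotypes, imputation and parentage produce variation that does not follow the pedigree. Forcing this into the genetic term should scale accuracy by about the square root of GEBV heritability. At a heritability of 0.5, an accuracy of 0.5 would look like 0.35. Leaving out a positive residual covariance could mislead the board in the opposite direction.

1. Remove records of any training animals. Keep ungenotyped relatives' weights and at least three pedigree generations.

2. Analyse the GEBV alone as mean + animal + residual. If heritability is well short of one, investigate parentage, sample identity and imputation.

3. Use REML to fit that model together with weight = fixed effects + animal + residual. Specify genetic covariance as G ⊗ A, where A is the pedigree relationship matrix and G is unstructured.

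4. Estimate both residual variances and, since genotyped calves were weighed, their covariance. Start from univariate variances and small covariances, giving the GEBV residual at least 5% of its variance. Require only positive definite matrices.

5. Add maternal genetic and maternal permanent environmental effects for weight if the data support them. G becomes 3 × 3, including direct–maternal and GEBV–maternal covariances.

6. Compute accuracy as cov(a,g)/√[var(a) × var(g)], where a and g are direct additive effects for weight and GEBV.

7. If the GEBV residual converges to zero, you may fix it near zero and drop the residual covariance. Otherwise retain the free model. The biases above rest on theory, so run the constrained version to see whether your recommendation changes.

Give the board accuracy and GEBV heritability with standard errors. If the accuracy's confidence interval spans 0.4, say that the data do not settle the decision. Free residuals cannot rescue bad records or an unsuitable equation.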